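When you sort hypertrophied hepatic stellate cells by their green autofluorescence, it is natural to expect the most granular events to be the best droplet-rich cells. In fact, those with the highest side scatter mostly emerge opaque under phase contrast, with fluorescence throughout the cytoplasm and no discrete droplets. Only about a quarter are intact, against about half in the medium band. Both forms are bright green, so fluorescence purity hides the difference.

In culture, the opaque proportion rises over days while the intact proportion falls. The likely reason for the opacity is that the cells are dead or damaged, although they could be opaque before sorting, or even alive. Whatever the cause, cap side scatter and collect the medium band to enrich for intact cells.

1. Dissociate, run the density gradient and sort on the same day, because taking two days increases cell death. Gate singlets and plot green fluorescence (488 nm excitation, 513/26 filter) against side scatter. Start with scatter from the 561 nm laser, which is intended to avoid droplet fluorescence, although an advantage over 488 nm isn't established.
2. Use a linear side-scatter axis. Judging from unquantified plots, it spreads out the bright population and reveals bright, low-scatter cells that a logarithmic gate can miss.
3. Sort a small sample from each band. Score intact and opaque cells with trypan blue in both samples and in a pre-sort aliquot.
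4. Count the cells recovered, because the sorter reports more events than it delivers cells. Anecdotally, recovery above 60% indicates a good preparation. Divide the number of intact cells you need by both the cells recovered per event and the intact fraction, which varies widely between preparations. At 60% recovery with just over half intact, collect about three events per intact cell needed.

This holds for cells from male C57BL/6 mice on a choline-deficient, amino acid-defined, high-fat diet (CDAHFD), sorted on a MoFlo Astrios with a 100 µm nozzle at 25 psi. Whether it extends to other models, human liver or other sorter settings isn't established. For quiescent stellate cells from healthy liver, the usual gate on blue fluorescence and logarithmic side scatter still gives pure preparations.

The cap discards the high band's intact cells and still leaves many opaque ones, so let your pilot sort decide. If opacity appears only after sorting, try gentler sorting. If dead opaque cells are present beforehand, try gentler isolation. If opaque cells are viable, collect them separately. Keep the cap if your medium band is clearly more intact than your high band, and otherwise collect the whole bright population.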